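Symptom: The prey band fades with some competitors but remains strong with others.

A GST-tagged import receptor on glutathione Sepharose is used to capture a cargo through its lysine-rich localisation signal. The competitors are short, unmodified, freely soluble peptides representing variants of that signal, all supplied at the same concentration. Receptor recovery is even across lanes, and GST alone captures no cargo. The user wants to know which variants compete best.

Likely cause: The peptides differ in how well they occupy the receptor, which is what the assay is meant to reveal.

Band strength becomes a poor guide when a competitor itself binds the resin. Divalent tweezers with photoswitch linkers can do this, hiding their inhibition and making a bead-free comparison necessary. The competitors here are ordinary soluble peptides with neither tweezer heads nor azo linkers, so there is no reason to change assays on that account.

Action: Continue with the competition pull-down. Prepare a dilution series of each peptide, keeping receptor, cargo, bead volume and incubation time constant. Include a sample without competitor, a peptide with a disabled signal and the usual bait-free lanes. Wash every sample identically and measure unsaturated bands. Normalise cargo to recovered receptor, then plot the percentage of uncompeted binding against peptide concentration.

Interpretation: The variant that reproducibly halves cargo recovery at the lowest concentration is the strongest competitor under these conditions. Report this as relative potency, since washed beads do not directly give an equilibrium dissociation constant.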